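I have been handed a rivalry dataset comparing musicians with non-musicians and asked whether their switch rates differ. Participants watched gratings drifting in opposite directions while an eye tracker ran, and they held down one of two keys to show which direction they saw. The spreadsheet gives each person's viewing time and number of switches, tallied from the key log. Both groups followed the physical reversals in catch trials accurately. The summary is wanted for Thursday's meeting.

Drifting gratings and an eye tracker make me ask where the counts came from. When software infers switches from optokinetic nystagmus, it can add a steady trickle of false events while missing a fraction of real ones. Slow switchers then look faster, fast switchers look slower, and a group difference probably shrinks. In that case I would want to calibrate before interpreting its size.

These counts came from the key log, though. No eye movement detector contributed to them, so there are no detector errors to undo. People can press keys imperfectly, but the catch trials give me no reason to suspect that either group reported less faithfully.

I will do the ordinary analysis. I will confirm that a switch means a change from one exclusive percept to the other, divide each count by viewing time, and plot the individual rates. Then I will compare groups with Welch's t-test, provided the distributions look reasonable. Thursday's summary will give the difference in reported switches per minute with its confidence interval.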